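# Silencing fly neurons with tetanus toxin when measuring morphology

In adult Drosophila olfactory receptor neurons, tetanus toxin light chain (TNT) can damage axons even when GAL80ts restricts it to adulthood. The usual full induction at 30°C therefore risks mistaking injury for an effect of silencing. Younger flies appear more susceptible, and cooler induction appears to reduce damage. The evidence is anecdotal and comes from one driver, Or82a-GAL4.

Cooler induction probably helps by producing less toxin. However, axons may need synaptic release for maintenance, in which case protection would come from incomplete silencing. Why age matters is unknown.

Any effector that injures cells confounds a morphological readout. Whenever you pair TNT with one, inspect the axons and use the mildest induction that demonstrably blocks output. Neither the damage nor the schedule below should be assumed to transfer to other neuron classes, and a weaker driver might fail to silence at 27.5°C.

This schedule allows odor-induced glomerular growth to be measured. It is a workable recipe rather than a proven improvement, and some damage may remain.

1. Rear flies carrying the driver, GAL80ts, TNT and membrane GFP at 17°C. Run inactive-toxin controls alongside them throughout.
2. Keep adults at 17°C for eight days. Skip this wait if your question concerns early adulthood.
3. Shift to 27.5°C during odor or air exposure. About four days, a standard odor exposure, is a reasonable first try.
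4. Confirm that output is blocked, for example by imaging projection neuron responses.
5. Score axon integrity and raw glomerular volume blind, since normalizing within genotype hides baseline shrinkage. If both genotypes are damaged, suspect heat, overexpression or genetic background. If only active-toxin axons are damaged, try older flies or cooler induction, then reconfirm the block.

Ordinary 30°C induction remains appropriate for RNAi without TNT, with temperature-matched controls. It also suits experiments that only need output abolished, where axon survival and recovery do not matter.

If axons are intact and output is blocked, keep your schedule. If damage disappears only when transmission returns, cross-check with another silencing method before attributing a morphological change to silencing.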